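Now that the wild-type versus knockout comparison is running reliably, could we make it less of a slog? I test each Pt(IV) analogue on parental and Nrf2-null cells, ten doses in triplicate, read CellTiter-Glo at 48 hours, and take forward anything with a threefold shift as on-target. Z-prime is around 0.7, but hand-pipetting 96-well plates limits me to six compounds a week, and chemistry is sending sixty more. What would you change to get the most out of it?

Move to 384-well plates with a dispenser or electronic multichannel, starting around 750 cells in 40 µL and running ten doses in duplicate. That fits about seven compounds on both lines per plate.

I'd stop calling a threefold shift on-target, though. Nrf2 controls cystine import, glutathione and efflux, so losing it could change both Pt(IV) activation and platinum detoxification, whatever the target. Your cutoff could select for reduction chemistry and discard good compounds.

Include cisplatin and the matching Pt(II) cores in each run, since they bypass reduction, and rank on potency as well as shift. A shift shared by the core suggests general platinum sensitivity. For the shortlist, compare cellular and DNA-bound platinum by ICP-MS in both lines at several times. Less DNA-bound platinum despite similar uptake points to impaired activation. Glutathione levels can't replace this check, since evidence on its role is mixed and protein cysteines may do the reducing. Require direct target engagement before making the claim.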